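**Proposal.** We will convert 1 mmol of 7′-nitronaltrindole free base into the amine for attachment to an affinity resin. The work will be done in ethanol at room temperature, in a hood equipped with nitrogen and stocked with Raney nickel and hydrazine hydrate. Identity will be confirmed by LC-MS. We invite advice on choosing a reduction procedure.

**Review.** Catalytic treatment of so elaborate a molecule can change sites besides the intended one. With Pd/C and hydrogen in HCl buffer, this substrate can gain chlorine (+34 Da), probably on the phenol ring, where one would expect only over-reduction. That calls for acetic acid instead. Your supplies, however, suit a standard reduction that needs no acid and gives good yields with this very compound.

Use it unchanged. Dissolve the substrate in about 20 mL of ethanol, add wet Raney nickel in portions, then add about eight equivalents of hydrazine dropwise. Stir vigorously under nitrogen for about an hour, allowing gas to escape. Filter through Celite and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet.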